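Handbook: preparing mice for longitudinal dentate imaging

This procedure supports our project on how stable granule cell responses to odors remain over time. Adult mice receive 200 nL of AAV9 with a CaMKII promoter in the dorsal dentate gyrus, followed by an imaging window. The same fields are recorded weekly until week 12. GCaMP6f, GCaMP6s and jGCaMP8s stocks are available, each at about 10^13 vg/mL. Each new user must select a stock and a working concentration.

Choosing by brightness alone could leave you measuring odor responses in epileptic mice.

1. Select GCaMP6f despite its lower sensitivity. Strongly expressed GCaMP6s or jGCaMP8s in granule cells can induce generalized seizures, whereas GCaMP6f seldom does.
2. Test dilutions in implanted mice through week 12 and use the lowest adequate dose, because risk rises with expression.
3. Run 24–48 hours of EEG, EMG and video on these mice weekly. Seizures concentrate in weeks 6–8, so endpoint checks miss them, and evidence for any indicator's safety remains thin.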